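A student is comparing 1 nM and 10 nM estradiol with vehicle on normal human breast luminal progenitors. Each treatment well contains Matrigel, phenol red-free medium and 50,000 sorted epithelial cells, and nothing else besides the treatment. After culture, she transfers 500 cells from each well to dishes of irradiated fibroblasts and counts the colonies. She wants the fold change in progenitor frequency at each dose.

Expected colonies equal 500 times frequency, so treated counts divided by vehicle counts estimate fold change. Fibroblasts inside gels would raise baseline frequency and mask estradiol. Hers appear only in the counting dishes, and dense progenitors can persist alone, so she uses that ordinary ratio.

Because laboratories' findings vary, she should check vehicle against input and measure PGR, GREB1, H19 and ESR1 together at 24 hours, optionally also on day seven. PGR typically increases, but flat PGR and TFF1 alone would not invalidate her cultures.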